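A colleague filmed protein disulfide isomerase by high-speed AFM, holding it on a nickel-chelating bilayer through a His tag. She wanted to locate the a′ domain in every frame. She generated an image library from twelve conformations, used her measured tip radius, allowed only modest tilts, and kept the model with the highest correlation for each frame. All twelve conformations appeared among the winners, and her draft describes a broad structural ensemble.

The breadth of this ensemble may come from the fitting. A tagged protein wobbles between scan lines, roughening its outline. Correlation counts every pixel alike, so a wrong conformation can win by accommodating the rough border. Measuring the tip and limiting tilt do not prevent this.

She should render thousands of molecular dynamics snapshots, labeled by state, as pairs of clean and distorted images. Each distorted line needs its own Gaussian offset from the initial pose. Reasonable starting deviations are 0.9 nm sideways, 2.5° in tilt, and 5° in-plane, limited to 1.2 nm, 5°, and 10°, and widened until her roughest frames are covered. With a million or more pairs, she can train a vision transformer using classification cross-entropy plus 100 times the mean squared denoising error. Orientation comes last, from fitting the chosen state's central structure to the denoised frame.

Since this approach has little experimental validation, she should test both it and her original procedure on distorted images from held-out trajectories, merging confused states before claiming diversity.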